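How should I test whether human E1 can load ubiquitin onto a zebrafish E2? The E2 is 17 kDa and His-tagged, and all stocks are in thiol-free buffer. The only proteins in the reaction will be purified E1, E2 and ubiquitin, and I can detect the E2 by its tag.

Carried-over DTT stripping off the ubiquitin is the common worry, but your buffers contain none.

Your job resembles assays in which an ingredient's mere presence gets mistaken for its chemistry. That mistake needs something else capable of generating the signal. The truncated ligase HUWE1, for example, can build a ubiquitin smear when given an unchargeable E2 variant, so transfer claims there need a dead E2 control and a charging test. You have no ligase, however, and your signal is ubiquitin attached to the E2 itself.

Use the ordinary thioester assay. Incubate 300 nM E1, 2.5 µM E2 and 20 µM ubiquitin in magnesium buffer, with and without 5 mM ATP, for up to ten minutes at room temperature. Run reduced and nonreduced samples. An ATP-dependent band about 8.5 kDa above the E2, lost on reduction, establishes loading.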